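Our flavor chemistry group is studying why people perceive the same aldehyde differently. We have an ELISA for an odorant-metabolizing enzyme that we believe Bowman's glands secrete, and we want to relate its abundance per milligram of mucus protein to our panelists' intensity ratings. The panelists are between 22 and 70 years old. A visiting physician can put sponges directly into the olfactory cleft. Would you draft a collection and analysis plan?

Make a small head-down lavage your starting choice. A cleft sponge yields far more concentrated fluid, but for the Bowman's gland marker LCN15, expect lavage to be about ten times richer per unit protein. Olfactory mucosa is patchy and recessed, so even a perfectly positioned sponge may absorb mainly respiratory mucus. That explanation is untested, and the sparse evidence concerns LCN15 alone, so your enzyme needs a pilot.

1. Warm saline to 37°C. Ask the panelist to kneel face down and rest their forehead on the floor.
2. Put 1 mL into one nostril and keep them still for one minute. Don't substitute a seated rinse or a larger volume.
3. Have them stand while you catch the fluid in a tube. Freeze it at once in liquid nitrogen and keep it at −80°C.
4. For the pilot, have your physician take a cleft sponge sample from the opposite side, randomizing sides between people.
5. Obtain a respiratory reference by leaving a sponge in the nostril for ten minutes.
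6. Measure your enzyme, LCN15 and total protein in every sample. Begin the LCN15 ELISA near 2.5 µg/mL of total protein, and run dilution series for both targets.
7. Divide each target concentration by total protein concentration, which cancels the saline. Then divide that ratio by the corresponding respiratory ratio to obtain enrichment.
8. Adopt whichever method enriches your enzyme more, regardless of protein yield. If a lavage shows little LCN15 enrichment, check the panelist's head position before judging the method.

Include age when you model the ratings, because normalized LCN15 declines in older people even when smell is normal, and your enzyme might too. Sponges remain an option for anyone unable to kneel, or for assays needing undiluted mucus, but analyze those samples separately.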